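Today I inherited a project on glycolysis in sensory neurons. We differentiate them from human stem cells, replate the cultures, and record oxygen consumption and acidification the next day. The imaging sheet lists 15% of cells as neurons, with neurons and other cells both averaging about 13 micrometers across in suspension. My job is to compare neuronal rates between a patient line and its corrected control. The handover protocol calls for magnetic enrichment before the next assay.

I wondered briefly whether I could skip enrichment. It can be unnecessary in overnight adult rat dorsal root ganglion cultures, where a small neuronal minority can dominate both readings. The probable reason is that those neurons dwarf their neighbors, so cell counts exaggerate what the other cells contribute.

My neurons are the same size as everything around them. I have no grounds for dismissing the other 85% of the culture, and a difference between lines could easily come from those cells. I'll follow the handover protocol.

I'll enrich both lines in the same session, check viability, and seed equal numbers on one plate. After the same recovery period, they will get identical injections, with cell-free wells for background. Then I'll fix the cells, count nuclei, and stain for a neuronal marker to confirm that purity is high and comparable. Rates will be normalized to cell number, with independent differentiations as the replicates.

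If purity turns out to be poor, I'll improve the separation before describing any difference as neuronal.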